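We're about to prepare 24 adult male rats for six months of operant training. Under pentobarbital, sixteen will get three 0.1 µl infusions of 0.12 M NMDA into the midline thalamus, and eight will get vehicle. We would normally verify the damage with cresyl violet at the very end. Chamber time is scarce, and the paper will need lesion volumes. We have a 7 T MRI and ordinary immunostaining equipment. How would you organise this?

Scan before you commit chamber time, and measure the finished lesions with NeuN. Waiting for histology risks six months of training on a rat with no lesion.

1. Run a small pilot, as these methods perform differently in different labs. Image a few NMDA and vehicle rats at one and 24 hours. Later, trace adjacent NeuN and cresyl violet sections blind, and inspect any disputed tissue at high magnification for neuronal loss. Try your scan cutoff on new animals.

2. Image each study rat one hour after surgery. T2-weighted turbo-RARE works, with TR 2000 ms, effective TE 48 ms and 0.3 mm slices. NMDA makes the tissue bright, whereas vehicle barely marks it.

3. Outline the bright area on each slice and multiply the total by slice spacing. Successes typically reach 6 mm³ or more. An NMDA rat below 2.5 mm³ has probably failed.

4. Keep those volumes out of your lesion measurements. They show passing oedema, which can spread into tissue that lives. They average five times the final size, with too much scatter to divide down.

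5. After training, cut and block 40 µm sections. Apply mouse anti-NeuN at 1:2000 for 18 hours at room temperature, followed by biotinylated secondary at 1:500 for an hour and peroxidase detection. Cresyl violet traced at low power gives only about half the NeuN volume, and reads smaller after months than at two weeks. Stained glia may blur its borders, or NeuN may disappear from surviving neurons.

6. Trace the NeuN-free region in one section out of four and multiply the total area by 0.16 mm. Add sections if the coefficient of error passes 7%.

Keep cresyl violet if the stains match at six months, and drop imaging if neither pilot scan separates lesioned from unlesioned rats. Otherwise, train the lesion rats that pass the scan alongside your controls, and publish NeuN volumes.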